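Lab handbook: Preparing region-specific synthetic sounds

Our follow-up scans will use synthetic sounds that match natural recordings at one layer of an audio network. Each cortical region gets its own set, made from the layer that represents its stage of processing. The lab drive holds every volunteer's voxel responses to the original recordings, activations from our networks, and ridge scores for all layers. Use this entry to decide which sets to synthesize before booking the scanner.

A region's best layer can repeat across volunteers yet shift with the metric, because regression reweights units and representational similarity analysis (RSA) does not.

1. Assign layers by RSA too, rank-correlating each layer's pairwise sound dissimilarities with the region's, since resampling ridge scores cannot expose this shift.
2. Correlate layer depths between metrics, and between volunteer halves within each metric. Much stronger agreement between halves points to metric dependence.
3. Synthesize from one layer only where the metrics agree. Otherwise, make both sets and label them by metric, because the data may support only an ordering of regions.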